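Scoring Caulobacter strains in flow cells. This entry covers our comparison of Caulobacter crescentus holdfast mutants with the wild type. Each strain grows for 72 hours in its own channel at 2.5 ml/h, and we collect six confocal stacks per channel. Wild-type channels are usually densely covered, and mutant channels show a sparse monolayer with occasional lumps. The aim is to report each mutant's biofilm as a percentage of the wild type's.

1. Find a faster flow that removes drifting cells from a spare wild-type channel without tearing its biofilm. Growth flow can leave loose cells that make severe defects score as moderate.
2. Flush every channel at that rate for an equal time before collecting stacks, because unequal treatment distorts the comparison.
3. View the same fields before and after, since this reveals which lumps are attached.
4. Restore growth flow and stain with SYTO 9 plus propidium iodide, because SYTO 9 alone also labels dead cells.
5. Score only retained, viable material as biofilm.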